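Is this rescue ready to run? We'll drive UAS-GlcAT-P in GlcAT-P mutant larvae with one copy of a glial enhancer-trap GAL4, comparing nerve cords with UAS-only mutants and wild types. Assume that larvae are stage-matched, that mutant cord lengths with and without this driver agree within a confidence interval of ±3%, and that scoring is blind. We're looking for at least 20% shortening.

Best answer: Your baseline omits the apparatus that supplies the treatment, which matters whenever that apparatus moves the readout itself. In fluid experiments, vortices attributed to a surfactant can come simply from the acid and base feeds used to control it. In your mutant, repo-GAL4, a lethal insertion in repo, can lengthen the cord by nearly half and so obscure rescue.

But your driver leaves cord length essentially unchanged in the very mutant you're testing. A shift of 3% could neither produce nor erase the effect you want, so a driverless baseline is adequate.

Run it as written. Subtract the rescue mean from the UAS-only mean, and report the confidence interval, with wild type showing how complete the recovery is.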